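A treatment chosen to do one thing will act on any group that is susceptible to it. Take a maleimide dye, meant for a protein's single cysteine. If that cysteine is tied up in a disulfide, a long incubation puts the dye on amines instead. The protein glows, and even responds in a binding assay, with its label in the wrong place. A near relative can pass the tests that you set for the real thing.

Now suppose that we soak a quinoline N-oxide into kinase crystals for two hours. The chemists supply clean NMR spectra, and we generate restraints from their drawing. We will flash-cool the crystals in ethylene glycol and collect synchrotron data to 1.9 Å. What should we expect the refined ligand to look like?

Again we are trusting a powerful treatment to do just one job, with a susceptible group in its path. Here the treatment is irradiation, and the group is the N-oxide. Expect neat geometry and quite possibly a good overall fit. But like the glowing protein, those can reassure us while something is attached to the wrong atom, and we would publish a molecule that isn't there.

The oxygen of a quinoline N-oxide can shift onto a ring carbon, apparently during collection, however clean the stock. Nobody knows how often. So calculate a simulated-annealing omit map, exclude a flipped pose, and find the oxygen. After refinement as the N-oxide, watch for a negative peak on oxygen together with a positive one 1.2–1.4 Å from a neighbouring carbon. The negative peak alone suggests loss, while the pair suggests migration. Deposit the species that the density shows.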